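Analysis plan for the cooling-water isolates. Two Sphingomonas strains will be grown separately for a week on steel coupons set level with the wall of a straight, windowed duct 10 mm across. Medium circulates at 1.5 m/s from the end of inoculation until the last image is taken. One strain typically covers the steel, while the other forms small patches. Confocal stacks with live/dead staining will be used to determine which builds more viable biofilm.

Imaging at the growth flow can overstate a weak strain's biofilm when that flow is gentle enough to leave loose cells lying on the surface. A faster flush of all channels is then needed. Here, however, the flow is turbulent at 1.5 m/s and continues throughout imaging, so unattached cells cannot rest on the coupons. We will therefore image as usual, without an added flush. We will calculate membrane-intact biovolume per unit area, average the fields from each coupon and compare the strains across independent runs, treating the patches as attached biofilm.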